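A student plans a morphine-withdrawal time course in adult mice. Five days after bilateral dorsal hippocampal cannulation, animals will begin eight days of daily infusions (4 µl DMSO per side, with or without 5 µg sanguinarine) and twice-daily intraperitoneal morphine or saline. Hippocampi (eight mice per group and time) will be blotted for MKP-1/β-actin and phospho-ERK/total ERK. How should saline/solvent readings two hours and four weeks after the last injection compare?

Neither control group receives morphine or sanguinarine, so their readings should match if surgery and solvent leave the tissue essentially normal. The cannula is the smaller concern. Its track occupies a fraction of a microlitre, and about thirteen days will have passed by the first collection. The remaining local gliosis should be largely diluted in a whole-hippocampus homogenate.

The solvent is on another scale. One mouse hippocampus occupies roughly 10–15 µl, with the dorsal part about half of that and its extracellular space only about 1–1.5 µl. Each 4 µl infusion is therefore around three times the local extracellular volume, and eight times a typical 0.5 µl infusion. Even spread through the whole hippocampus, it would give roughly 20–30% DMSO, whereas sustained exposure to around 1% can harm neurons. Clearance and escape into the ventricles or up the track will reduce exposure, but nearly neat solvent damages membranes near the tip within minutes. Eight doses total 32 µl per side, two to three times the volume of the structure. Substantial injury is likely.

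The early samples would then contain freshly injured cells and activated glia. Such stress activates ERK within minutes and induces MKP-1 within an hour or so. Four weeks later, that response should have largely subsided, leaving neuronal loss and a glial scar. Normalising to total ERK or β-actin cannot correct for this change in cell population.

The saline/solvent readings should therefore not be expected to match. Both ratios will most likely be higher at two hours, although extensive cell death could reverse that direction, and neither time represents normal hippocampus. Time-matched controls would only reveal drug effects within damaged tissue. The student should reduce infusions to about 0.5 µl or less of a mostly aqueous vehicle, adjust the sanguinarine dose to its solubility, and first compare histology and blots with saline-infused and unoperated mice.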